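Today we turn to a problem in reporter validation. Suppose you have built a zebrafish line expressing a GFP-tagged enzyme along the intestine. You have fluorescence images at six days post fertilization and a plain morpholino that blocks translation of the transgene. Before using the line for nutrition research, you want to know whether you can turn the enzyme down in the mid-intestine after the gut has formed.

You can try this simply by putting the oligo in the water. Injecting the egg would act during gut formation and fade when you need it. You might then reach for a delivery reagent, reasoning that naked morpholinos get stuck in endosomes. But one stretch of mid-intestine takes in luminal fluid by pinocytosis, and there enough oligo finds its target unaided.

So bathe your six-day larvae in 20 micromolar morpholino, with siblings in a matched control. Normally you would wait 24 hours, then give your test meal with the oligo still present. GFP is long-lived, so here allow about 48 hours. Leave the oligo untagged, because fluorescein would hide the dimming.

Now outline that stretch in your images. Corrected fluorescence equals integrated density minus the product of area and mean background. Look for a partial drop, and don't count on any in the anterior gut.

This technique has a slim record, so run several concentrations on your own line. If you need the enzyme gone entirely, use genetics.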